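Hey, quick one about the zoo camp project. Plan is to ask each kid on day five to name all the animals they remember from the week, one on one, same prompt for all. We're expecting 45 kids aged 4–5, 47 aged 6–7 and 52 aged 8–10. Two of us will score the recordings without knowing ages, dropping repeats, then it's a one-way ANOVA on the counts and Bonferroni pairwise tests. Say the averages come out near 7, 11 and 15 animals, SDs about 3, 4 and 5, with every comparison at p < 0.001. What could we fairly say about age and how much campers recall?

Your numbers hang together well. The standard errors of the three means would be roughly 0.45, 0.6 and 0.7 animals, against gaps of four between neighbouring groups. That gives t values of about 5.4 and 4.4, and each step is around one standard deviation. Age group would account for roughly 40% of the variation in counts.

The spread does grow with age, and the largest variance is nearly three times the smallest, whereas ordinary ANOVA assumes they are equal. With such similar group sizes, however, the distortion is small. The t values above already use separate variances, so Welch's version would give you the same conclusion. There is also little sign of children running out of animals to name, since a ceiling would tend to squeeze the oldest group's spread and shrink the age gap.

The other thing I considered is that naming animals draws on vocabulary and general zoo knowledge. Older children might add plausible animals they never saw, while younger ones might remember an animal but lack its name. Guessing would have to supply about four extra names at each age step to erase the pattern, which seems unlikely when you are asking about their own week. You can check the names against the itinerary as you score. Vocabulary and retrieval skill probably do contribute, but they are part of what free recall measures, so they limit the explanation you can offer without undoing the difference.

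You could fairly say that older campers freely recalled more animals on day five, averaging about 7 at ages 4–5, 11 at ages 6–7 and 15 at ages 8–10, with each group reliably above the younger ones. That is about four more animals per age band and roughly double from youngest to oldest. It would not by itself show that younger children stored less or forgot faster.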